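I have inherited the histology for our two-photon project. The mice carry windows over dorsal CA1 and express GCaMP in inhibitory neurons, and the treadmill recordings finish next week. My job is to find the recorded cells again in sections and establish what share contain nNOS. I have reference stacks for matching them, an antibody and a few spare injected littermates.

I should fix these brains briefly in 1% paraformaldehyde (PFA) and skip our 4% perfusion altogether. The stronger fixative probably masks nNOS epitopes, so I could misclassify something like half the positive cells. I can't count on a shorter 4% post-fix to rescue them.

The best duration isn't established, so the littermates go first. After deep anesthesia and decapitation, I'll immerse blocks in 1% PFA in 0.1 M phosphate buffer, pH 7.4, at 4°C for one, two or four hours. I'll take the shortest time that preserves GCaMP and enough structure throughout for matching. A 4% block stained in the same batch will show whether our antibody benefits. After prompt washing, the soft tissue will need agarose support for 50 µm sections.

My number for each mouse is 100 × nNOS-positive matched somata / all matched somata, with the fixation stated. Pyramidal cells and their dendrites should stain too, so they aren't negative controls, and I'll need thin confocal planes to assign signal. Some cells may stain only in their processes, making my percentage a floor.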